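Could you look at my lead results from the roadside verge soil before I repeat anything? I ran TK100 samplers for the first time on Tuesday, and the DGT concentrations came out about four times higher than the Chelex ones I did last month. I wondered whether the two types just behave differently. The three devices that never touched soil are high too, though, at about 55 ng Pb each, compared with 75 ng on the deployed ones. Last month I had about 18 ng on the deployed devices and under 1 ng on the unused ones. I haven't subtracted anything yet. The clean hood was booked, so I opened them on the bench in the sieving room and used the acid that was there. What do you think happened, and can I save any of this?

This looks like contamination, with no sign that the two sampler types behave differently. Subtracting the 55 ng blank from 75 ng leaves about 20 ng, very close to last month's 17 to 18 ng. The similar masses are reassuring, though you should convert each with its own elution factor and diffusion coefficient.

The acid is my first suspect if the three blanks are close together, since it adds the same amount to every tube. Dust from the sieving room is next, and would usually give more erratic values. The third possibility is Pb already in the TK100 gels, which you can't exclude on a first batch.

You can separate these without any soil. Measure that acid at the strength and volume you used, in the same kind of tube, alongside trace metal grade acid. Then elute three unopened devices in the clean hood with clean acid, and three more opened on the sieving bench, also with clean acid. If the old acid accounts for about 55 ng, replace it. If only the bench devices are high, it was dust. If both sets are high, ask the supplier about precleaning or replacement, and use Chelex for Pb meanwhile.

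You can probably save the concentrations as approximate values, provided the blanks had the same handling and reagents. Take three times the standard deviation of the blanks as your detection limit. If that deviation is 2 or 3 ng, your 20 ng is detectable and can be reported with its uncertainty and a note about the blank. If it is around 7 ng or more, you only have an upper limit. I wouldn't use Pb isotope ratios from these eluates, because nearly three quarters of the Pb is contamination.

Repeat if you need isotopes or firm numbers, once the blanks are down to 1 or 2 ng. Wait for the hood, rinse all soil off the devices before opening them, and run three Chelex samplers in the same paste for a direct comparison.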